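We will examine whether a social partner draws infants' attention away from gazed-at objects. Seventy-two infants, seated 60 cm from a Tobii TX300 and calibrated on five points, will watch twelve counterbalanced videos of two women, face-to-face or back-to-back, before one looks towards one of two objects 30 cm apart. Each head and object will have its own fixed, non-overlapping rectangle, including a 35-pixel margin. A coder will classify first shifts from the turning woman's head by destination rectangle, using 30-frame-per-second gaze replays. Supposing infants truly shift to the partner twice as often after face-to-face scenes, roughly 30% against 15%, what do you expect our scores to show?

If I imagine the scores coming out wrong despite good calibration and counterbalancing, the first step I'd revisit is the coder, who can probably see which way the women face. Could expectation create or erase a 15-point difference? It would take misclassifying roughly one trial in seven in one condition, consistently in one direction. With fixed, non-overlapping rectangles, the coder is mostly reading which box the gaze marker enters. Judgement might affect a few borderline trials, but hardly that many.

Next I'd look at whether the replay loses the first landing. Frames are about 33 milliseconds apart, so a saccade may occupy only a frame or two, but infant fixations generally last a few hundred milliseconds. The destination should therefore be visible for several frames and distinguishable from gaze merely passing through a box.

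Last, I'd consider drift after calibration. The margin is roughly a centimetre on the standard display, or about one degree, which is comparable to infant tracking error. Some edge landings will be lost. However, the objects are about 28 degrees apart and the heads occupy separate regions, so a small offset should much more often produce an unclassified look than a wrong destination. Losses would have to be large and condition-specific to remove a twofold difference.

I expect the scores to recover the real pattern, with partner-directed first shifts near 30% after face-to-face scenes and 15% after back-to-back scenes. Some trials will be unusable, and occasional errors may narrow the gap slightly, but the difference should remain clear.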